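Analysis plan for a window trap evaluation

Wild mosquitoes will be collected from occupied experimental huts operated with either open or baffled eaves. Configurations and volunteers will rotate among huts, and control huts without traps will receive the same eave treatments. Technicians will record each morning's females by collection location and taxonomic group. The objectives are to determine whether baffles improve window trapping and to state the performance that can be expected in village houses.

Primary outcome. Improvement will be judged on the number trapped per hut-night, T. The share T/(T+R), where R is the room count, will be secondary. That share increases whenever R declines proportionally more than T, so baffles that impede entry could add around 20 percentage points while capture stays level or declines. Rotation and significance tests on the share cannot distinguish this from diversion into the trap.

Step 1. We will present T, R and their sum per hut-night by configuration, separately for anophelines and culicines.

Step 2. Each count will be analyzed by a count regression, such as a negative binomial model, accounting for hut, sleeper and date. Effects will be expressed as baffled-to-open ratios with 95% confidence intervals.

Step 3. The pooled share's odds ratio will be written as (baffled T/open T)/(baffled R/open R), showing each count's contribution.

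Step 4. Interpretation will follow rules fixed in advance. Similar or lower T with lower R will be reported as a share increase due to fewer mosquitoes in the room, without demonstrated extra capture. A lower sum despite obstructed exits will be described as possible restriction of entry, which is not being observed directly. Higher T with a stable or larger sum will be considered compatible with diversion. Wherever counts are unavailable, we will state that a higher share does not establish better trapping.

Step 5. Percentages relative to control huts will also be broken into numerator and denominator, since baffles can change the control catch.

Step 6. Expected performance will come from the configuration closest to village housing, with a note that it excludes uncounted escapees.

Limitations. Support for the entry explanation is sparse and inconsistent across research groups, so analysts should test it against this site's counts. An imprecise trap ratio will not be taken as proof of no benefit.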